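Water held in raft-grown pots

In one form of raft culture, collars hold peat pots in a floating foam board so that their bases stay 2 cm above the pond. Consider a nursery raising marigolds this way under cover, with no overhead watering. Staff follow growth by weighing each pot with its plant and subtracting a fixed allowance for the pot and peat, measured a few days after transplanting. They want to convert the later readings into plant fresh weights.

A fixed allowance assumes that peat clear of the pond cannot gain water. Once roots cross the gap, however, surface tension may gather them into a wick. A strand of just three can sustain more than 70% water by volume. A 100 cubic centimetre pot going from 30% to 70% gains 40 g, which would be mistaken for growth.

Note the gap and pot height, then use a small inspection camera to classify roots as not reaching the pond, separate, or continuously bundled and wet. Do this before weighing, because lifting can itself form bundles. Soon after transplanting and again after establishment, oven-dry peat from spare pots in each class. Percent water equals 100 × grams lost / pot volume in cubic centimetres. Subtract the dry pot and peat weight plus the water measured for the appropriate class and date, and report how common each class is.

Not every plant forms a wick, and the moisture figures are poorly established across crops. To test the explanation, tease several bundles apart and watch for drying relative to intact controls.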